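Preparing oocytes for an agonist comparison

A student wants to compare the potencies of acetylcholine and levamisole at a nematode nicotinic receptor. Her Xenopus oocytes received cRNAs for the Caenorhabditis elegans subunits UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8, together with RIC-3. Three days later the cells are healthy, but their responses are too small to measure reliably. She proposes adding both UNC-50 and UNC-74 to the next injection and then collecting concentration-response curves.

Her plan is sound. Adding several accessory proteins at once causes trouble when they are untested candidates for a poorly expressing homomeric receptor. An improvised mixture can then conceal a helper that would have worked alone, which is why such candidates are added to RIC-3 individually.

These five subunits, however, form the heteromeric levamisole receptor, for which RIC-3, UNC-50 and UNC-74 are the established set. Her first injection lacked two known requirements. She is restoring a working recipe, and screening its components separately would spend oocytes on mixtures already expected to perform poorly.

She should combine the five subunit cRNAs with all three accessory cRNAs, inject as usual, and allow about three days for expression. A test pulse of 100 µM acetylcholine will show whether the currents are large enough. She can then apply a concentration series of each agonist, washing between applications and normalising to a reference acetylcholine response in the same cell. Fitting the Hill equation gives the EC50 values, which she should confirm in a second batch of oocytes.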